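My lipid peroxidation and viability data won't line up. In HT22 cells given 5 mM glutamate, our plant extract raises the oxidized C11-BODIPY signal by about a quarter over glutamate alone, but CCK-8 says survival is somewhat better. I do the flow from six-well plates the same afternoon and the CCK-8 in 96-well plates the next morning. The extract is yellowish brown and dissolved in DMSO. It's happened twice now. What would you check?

I'd check for extract interference first, especially in the CCK-8. Brown extracts absorb at 450 nm, and plant polyphenols can reduce the reagent without any cells, both of which look like better survival.

- Test the CCK-8 by incubating medium, extract and reagent without cells. Signal above the medium and reagent blank confirms interference. Replace the treatment medium before adding reagent, rinsing gently, and verify survival with Hoechst and propidium iodide counts.

- Check for fluorescence by running extract-treated cells without C11-BODIPY, since plant compounds can add signal in the green channel. Include stained cells given extract alone, gate on live singlets, and compare background-corrected ratios of oxidized to reduced dye.

- Match the two plate formats. Glutamate toxicity in HT22 is very sensitive to density, so use the same cells and medium volume per square centimeter, one treatment mix and equal DMSO. Keep DMSO around 0.1% if possible.

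- Consider timing and cell loss. An afternoon measurement is one snapshot, and if the most oxidized cells in the glutamate-only wells have already detached, the remainder will look deceptively healthy. Collect the floating cells, record the dead fraction, and sample at about 4, 6 and 8 hours.

The cell-free plate and the unstained flow samples take only a day, so start there. Then run both readouts from identically seeded 24-well plates with vehicle, extract, glutamate, and glutamate plus extract. Add 1 µM ferrostatin-1 to a second set of the glutamate conditions, where it should suppress both oxidation and death. Photograph the wells the next morning, as dead HT22 cells are easy to recognize and a real rescue should be visible.

If protection disappears with direct counting, trust the counts. If both effects survive these controls, the extract may be delaying death or acting downstream of oxidation, so follow survival to 48 hours and confirm peroxidation independently, for example with 4-HNE adducts.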